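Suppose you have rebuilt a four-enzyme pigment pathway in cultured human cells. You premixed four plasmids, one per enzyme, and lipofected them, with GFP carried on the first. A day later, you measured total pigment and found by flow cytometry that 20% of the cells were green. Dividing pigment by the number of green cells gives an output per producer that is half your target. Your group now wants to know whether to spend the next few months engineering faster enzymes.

Recount the producers, with a different reporter on each plasmid, before you touch those enzymes. Lipofection can deliver thousands of plasmid copies to a cell, yet perhaps only a third of expressing cells detectably express all four constructs. Extra DNA is unlikely to help.

Choose colors that avoid any pigment fluorescence. Compensate with single-plasmid transfections, and set each threshold using a transfection lacking only that plasmid. Count live singlets above all four thresholds, and divide pigment from that same experiment by this count. Sort complete, partial and negative cells to check who makes it.

Meanwhile, you can estimate. Multiply the green fraction by c/[c + q(1−c)], where c is the complete share of expressing cells and q is the share of partial cells that are green. If the plasmids behave alike, q lies between 1/4 and 3/4. Taking c as a third, roughly 8 to 13% of your cells are complete, so output per producer could be 1.5 to 2.5 times your figure. You may already be on target. That c rests on narrow evidence, however, so measure your own before deciding.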